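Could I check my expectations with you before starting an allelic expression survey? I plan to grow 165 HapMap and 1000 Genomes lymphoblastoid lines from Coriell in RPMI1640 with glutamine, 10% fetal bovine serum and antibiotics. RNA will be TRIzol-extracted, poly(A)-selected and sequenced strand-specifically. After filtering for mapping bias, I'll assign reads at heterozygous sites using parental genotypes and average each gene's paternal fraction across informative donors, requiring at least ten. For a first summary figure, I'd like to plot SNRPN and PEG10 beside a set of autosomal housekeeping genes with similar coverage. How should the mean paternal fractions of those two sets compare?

I'll follow the RNA from the chromosome to the plotted fraction. SNRPN and PEG10 are both transcribed from the paternal copy, with the maternal promoter methylated, whereas ordinary autosomal housekeeping genes use both copies. My first question is whether that difference survives transformation and culture. Lymphoblastoid lines can drift in methylation and become clonal, but these germline imprints are generally well maintained. Erasing the contrast would take widespread loss of imprinting across donors, which is unlikely. Clonal skew at housekeeping genes has no preferred parent and should average out.

Next, the RNA passes through TRIzol and poly(A) selection. Both genes make polyadenylated messages, and what gets left behind, such as introns and processed small RNAs from the SNRPN locus, is not discarded according to parent. Strand-specific sequencing keeps antisense reads separate. PEG10 may be modestly expressed in some lines, so I would expect fewer usable donors and more scatter there, but low coverage does not itself pull the paternal fraction towards one half.

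Finally, each read has to reach the right parental column. Sites where the child and both parents are heterozygous need phasing or exclusion. Sequencing errors will put a few reads on the silent allele, and an occasional genotype or phase error could misassign a donor. With well-characterised families, I would expect this to cost a few percentage points at most. Heterozygosity should come from the DNA genotypes, as calling it from RNA would discard the monoallelic donors you want.

I would expect SNRPN and PEG10 to have mean paternal fractions close to 1, roughly 0.95 or above for SNRPN and 0.9 or above for PEG10, provided each meets your ten-donor threshold. The housekeeping genes should cluster around 0.5, mostly between roughly 0.45 and 0.55. The two sets should separate clearly, making this a good check on your parental assignments.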